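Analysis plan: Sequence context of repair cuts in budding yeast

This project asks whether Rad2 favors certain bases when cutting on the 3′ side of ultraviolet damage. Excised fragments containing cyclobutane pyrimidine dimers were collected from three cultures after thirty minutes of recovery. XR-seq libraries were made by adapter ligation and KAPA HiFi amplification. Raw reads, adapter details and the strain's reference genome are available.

Our main safeguard is to examine downstream flanks before calling any incision. Fragments that escape 3′ ligation can amplify when the primer binds insert bases resembling the adapter's start. These bases are trimmed away, so simply counting read ends would shift cuts toward the dimer and credit Rad2 with an adapter-like motif.

1. We will trim and align reads, permitting mismatches. Each length will receive a score equal to its read count times its highest positional dipyrimidine frequency. Steep declines will define the length range.
2. We will extract the three reference bases following each 3′ end. For minus-strand reads, this means reverse-complementing the bases just below the alignment's lowest coordinate.
3. At each length, we will divide the share matching the adapter's first three bases by the product of their yeast background frequencies. Enrichment peaking in short reads will be taken to suggest mispriming.
4. Given such enrichment, we will remove matching reads across the entire length range, because affected and genuine lengths overlap. None will be extended, as their real ends are unrecoverable. Without enrichment, we will omit the filter.
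5. Reads matching only the first two bases will be examined but retained, since excluding them costs much and gains little. Any persisting adapter-like pattern will be flagged.
6. Background sites will undergo the same exclusion. Otherwise, the chance loss of around 1–2% of real cuts would resemble avoidance by Rad2.
7. To verify the outcome, we will select reads whose sole mismatch is cytosine to thymine, marking deamination at the dimer, and plot its distance from the 3′ end by length. Any excess at 1–3 nucleotides in short reads should diminish after filtering.

We will then compare retained cuts with the background. No consistent 3′ motif is established across species, so a strong one will prompt further scrutiny. Excluded reads will be described as probably misprimed, because individual cases cannot be proved.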